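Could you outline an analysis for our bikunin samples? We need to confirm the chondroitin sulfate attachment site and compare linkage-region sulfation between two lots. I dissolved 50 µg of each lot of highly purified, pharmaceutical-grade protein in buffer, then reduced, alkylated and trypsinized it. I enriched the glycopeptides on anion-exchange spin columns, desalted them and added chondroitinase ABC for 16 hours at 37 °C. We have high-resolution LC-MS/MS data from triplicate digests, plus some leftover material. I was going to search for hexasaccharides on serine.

Your planned search suits these samples. The time to distrust it is when anion exchange has been applied to something like conditioned medium, whose nucleic acids co-purify with the chains and inhibit the lyase. Octasaccharides can then outnumber hexasaccharides despite an overnight incubation. You started with highly purified protein in buffer, so that source of inhibition is absent, and you can proceed without a nuclease step.

1. Search against bikunin and common contaminants with tryptic specificity, your cysteine alkylation as a fixed modification, and the usual allowance for missed cleavages and methionine oxidation.

2. Allow the unsaturated hexasaccharide on serine at 993.2809 Da. Each sulfate adds 79.9568 Da, giving 1073.2377 Da for one and 1153.1945 Da for two. Permit sialic acid, at 291.0954 Da, as an optional addition.

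3. Inspect the matches by hand. Require the correct monoisotopic precursor, glycan fragments consistent with the remnant, and enough backbone fragments to identify the peptide. Confirm that it spans the known attachment site, serine 10 of the mature protein.

4. Integrate each glycoform across its charge states and adducts. Sulfate is easily lost in the source, so examine any less sulfated signal that exactly co-elutes with a more sulfated one, and assign such losses to the parent.

5. Divide each glycoform's area by the summed area of all forms of that peptide. Treat these values as shares of signal, since the forms may ionize differently.

6. Compare the shares between lots, using the same integration rules throughout, and judge any difference against the scatter among your triplicate digests.

Report the site, the supporting spectra and the sulfation profile of each lot. The files you already have should be sufficient, so the leftover material can stay in the freezer.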